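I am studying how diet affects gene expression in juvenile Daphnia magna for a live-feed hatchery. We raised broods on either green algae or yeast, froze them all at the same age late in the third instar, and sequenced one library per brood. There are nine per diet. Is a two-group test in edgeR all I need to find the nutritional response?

First check molt phase, because a diet that slows development can make premolt genes look switched off. Overlay kkv and nvd1, which rise before molting, on an expression PCA. Their use for staging rests on one D. pulex clone, so confirm that they agree in your animals. If sub-stages emerge, compare diets only within those where both are replicated. Score phase as PC1 of the markers' variance-stabilized counts, check that the diets overlap, and test `~ phase + diet` against `~ phase` by likelihood ratio. Report any phase shift separately.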